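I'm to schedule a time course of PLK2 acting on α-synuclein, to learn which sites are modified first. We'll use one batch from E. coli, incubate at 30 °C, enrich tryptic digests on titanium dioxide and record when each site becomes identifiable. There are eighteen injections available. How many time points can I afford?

I'd be treating first detection as the moment something was made. But a sensitive method can pick up traces unrelated to the treatment, and if it catches them only occasionally, they seem to arrive at particular times.

Here those traces would be phosphosites, which bacterial substrate can yield without added kinase, possibly from the host, contaminating enzymes or carryover. I could end up ranking sites that PLK2 never touched. Labs differ on whether they see this, so I need to check our batch.

I can afford three time points, each with three kinase reactions and three containing only substrate and ATP. One control could easily miss an intermittent site. Everything gets β-casein before digestion and identical processing, with controls injected first. I'll extract normalised peak areas from every run, identified or not, and rank only sites that rise reproducibly above their matched controls.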